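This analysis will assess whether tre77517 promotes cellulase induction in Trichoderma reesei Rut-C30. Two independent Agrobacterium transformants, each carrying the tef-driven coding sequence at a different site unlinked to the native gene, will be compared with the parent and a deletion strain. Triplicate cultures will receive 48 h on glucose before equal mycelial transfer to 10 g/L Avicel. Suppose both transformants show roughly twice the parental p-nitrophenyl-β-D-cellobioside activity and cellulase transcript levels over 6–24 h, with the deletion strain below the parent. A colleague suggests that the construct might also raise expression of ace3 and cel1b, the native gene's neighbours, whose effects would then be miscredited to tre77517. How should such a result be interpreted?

The straightforward reading is that tre77517 promotes cellulase induction. Adding a constitutively expressed copy raises both enzyme activity and cellulase transcripts, while removing the gene lowers them. Transferring equal amounts of mycelium and sampling early make a simple biomass difference an unlikely explanation.

The neighbours deserve a moment's thought, because ACE3 is a major cellulase activator and CEL1B can influence induction. For the construct to raise their expression directly, through promoter read-through or a local chromatin change, it would have to sit at or near the native locus. Both insertions are unlinked to that locus, and the construct carries the tre77517 coding sequence, so it supplies no extra copy of either neighbour. An accidental effect on some other gene is also unlikely to give the same twofold increase at two different insertion sites. The deletion does alter the native region, but the transformants provide evidence independently of it.

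If ace3 or cel1b transcripts did rise in the transformants, that would most reasonably be a downstream consequence of extra TRE77517 and stronger induction. They could then be part of the mechanism, and the effect would still be correctly credited to tre77517.

The result will therefore be read as evidence that tre77517 promotes cellulase induction on Avicel in Rut-C30, with overexpression roughly doubling the response over 6–24 h. The colleague's suggestion requires no change to the design.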